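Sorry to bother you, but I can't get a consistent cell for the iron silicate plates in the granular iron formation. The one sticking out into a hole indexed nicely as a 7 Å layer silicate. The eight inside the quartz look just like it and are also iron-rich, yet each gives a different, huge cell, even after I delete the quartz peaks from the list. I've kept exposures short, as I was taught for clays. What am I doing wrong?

You're probably seeing double diffraction, and short exposures preserve it by keeping the quartz crystalline. A beam diffracted by the plate can diffract again in the quartz, or vice versa, adding spots at sums of the two diffraction vectors. Deleting the quartz peaks leaves those extras behind, so the software invents a huge cell to fit them. Each plate is oriented differently against its host, giving a different cell each time. The plate over the hole has no overlap, so that is the result to trust.

At 200 to 300 kV, quartz tends to amorphize faster than greenalite, your likely mineral, so let the beam erase its spots and the extras with them. This is irreversible and the safe dose is uncertain, so record any textures or iron valence first and test an expendable plate. Illuminate the whole selected area at ordinary imaging intensity, condensing gradually if needed but never fully. When the quartz spots become a diffuse halo, record the pattern to index. The plate's spots should stay put, with no new ones.

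If the plate fades too, or you want to use your existing data:

1. Test one pattern with the quartz peaks restored. Subtract a strong quartz vector from an unexplained spot's position. If this repeatedly lands you on reflections expected from the 7 Å mineral, you have your explanation.
2. Index all eight using the good plate's cell, fitting only orientation. Start with the basal row near 7.2 and 3.6 Å, where visible, and allow spots to remain unindexed. Quartz has no spacing near 7 Å.
3. For new patterns, tilt until the quartz diffracts weakly. With an edge-on plate, rotating about the normal to its layers preserves the basal row while changing the quartz reflections.
4. Favour plates at thin edges or spanning the foil thickness, and use a small, nearly parallel probe at low dose.

If some spots remain unexplained, consider real structural complexity. Greenalite gives satellites from a roughly 23 Å superlattice, which together with the 7.2 Å spacing confirms it. Stacking disorder produces streaks along the stacking direction, which peak finders can mistake for closely spaced spots, so leave those rows out of the fit.

Should indexing still fail, thin the section further or crush a chip onto holey carbon to free more plates. You may not need eight full cells anyway. One good cell, plus matching basal spacings and Fe/Mg ratios from the others, makes a reasonable case that they are the same mineral.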